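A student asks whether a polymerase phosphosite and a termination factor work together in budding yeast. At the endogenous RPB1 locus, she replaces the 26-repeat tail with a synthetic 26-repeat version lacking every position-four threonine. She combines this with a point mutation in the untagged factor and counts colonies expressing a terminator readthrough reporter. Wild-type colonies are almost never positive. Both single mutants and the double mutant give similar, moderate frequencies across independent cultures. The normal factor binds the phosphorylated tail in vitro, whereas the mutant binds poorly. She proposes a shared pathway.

Question 1. What would a hasty verdict of "inconclusive until the tail is rebuilt" get wrong?

Answer. It would blame a change that she never made. Rebuilding is needed when substitutions sit in an array with fewer repeats than normal. A supposed double mutant then carries three changes, and the lost length can produce strong synergy even though the short control looks healthy. Her tail had 26 repeats before editing and has 26 afterward. Her four strains therefore isolate the two changes of interest, and the usual analysis applies.

Question 2. How should she analyze the counts?

Answer. First, she should calculate the positive fraction in each independent culture and confirm that the wild-type background is negligible. Second, she should estimate the single-mutant frequencies, a and b. Third, she should calculate both expectations: independence gives a + b − ab, and epistasis gives roughly max(a, b). For illustration, if a and b were both 0.3, these would be 0.51 and 0.3. Fourth, she should compare the double mutant with each expectation, carrying through the uncertainty among cultures. This matters especially at low frequencies, where the predictions lie close together. Finally, she should make sure that the assay can register higher frequencies and examine a second phenotype, such as termination at a natural gene. Her factor is untagged, so no tag controls are required.

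Question 3. What may she conclude?

Answer. If the double mutant matches the stronger single mutant and falls clearly below independence, she may report epistasis supporting a shared pathway. The binding result strengthens that reading by providing a physical link between the site and the factor. If her intervals cover both predictions, she needs more biological replicates of the same strains before choosing between them.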